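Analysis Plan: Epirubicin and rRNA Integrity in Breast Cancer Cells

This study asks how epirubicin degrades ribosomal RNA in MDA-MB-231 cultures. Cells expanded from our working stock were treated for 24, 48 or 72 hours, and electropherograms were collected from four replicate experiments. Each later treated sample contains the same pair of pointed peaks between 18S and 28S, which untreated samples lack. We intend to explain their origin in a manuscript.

The natural first move would be to sequence the fragment ends and search for a nuclease. We will postpone that until the experimental cultures have been checked for Mycoplasma by PCR. Uninfected cells generally give broad fragment humps after chemotherapy, while an infected stock can give pointed peaks in every replicate despite normal controls.

Shape alone cannot decide the matter, and evidence across cell lines is sparse. A positive test will therefore trigger repetition in verified clean cells. If humps replace the peaks, we will report those as the drug response. Sequencing will proceed only for peaks present without infection.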